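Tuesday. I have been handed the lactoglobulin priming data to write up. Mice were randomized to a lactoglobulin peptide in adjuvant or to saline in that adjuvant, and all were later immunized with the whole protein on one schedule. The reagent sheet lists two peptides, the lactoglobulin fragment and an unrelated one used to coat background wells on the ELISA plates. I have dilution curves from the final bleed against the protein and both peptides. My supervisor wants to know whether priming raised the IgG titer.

Each of these titers is the product of everything a mouse received, first at priming and then during protein immunization. A gap between groups can therefore come from either group's treatment. That matters when comparison mice are primed with an unrelated peptide, because it can pull their later response down by something like threefold while seeming inert beforehand. How often this happens is unknown, and it takes an adjuvant-only group to detect it.

So where did our unrelated peptide go? It went onto the plates and never into a mouse, which means it cannot have changed anyone's immune response. The comparison mice had saline in adjuvant, exactly the baseline I want. I can do the usual analysis.

First, I will check the background wells and read endpoint titers from the curves, applying one cutoff rule to both groups. Replicate wells will be combined so that each mouse contributes one value per antigen.

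Second, I will take log10 of the whole-protein titers and plot them by group to see the spread and catch entry errors.

Third, I will subtract the saline group's mean from the primed group's mean and calculate a Welch 95% confidence interval. Raising 10 to the estimate and to both limits gives me the fold change and its range.

Fourth, I will word the conclusion to fit that range. If it sits wholly above 1, priming raised the titer. If it is tight around 1, any effect is small. If it is wide and spans 1, the question stays open.

Finally, I will treat the titers against the lactoglobulin fragment in the same way, since priming could increase recognition of that stretch without moving the total.

I have no reason to request more animals for another control, so I will start on the curves today.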